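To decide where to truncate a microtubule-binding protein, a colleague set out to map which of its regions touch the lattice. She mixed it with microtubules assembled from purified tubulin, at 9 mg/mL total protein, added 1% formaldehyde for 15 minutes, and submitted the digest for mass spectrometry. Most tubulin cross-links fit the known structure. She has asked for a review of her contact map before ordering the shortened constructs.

The usual approach is to borrow the cell fixation dose and trust links that fit a structure, but damaged samples pass that test too. Within 10 minutes, 1% formaldehyde can aggregate purified proteins and disorder their assemblies, while something like four links in five remain plausible. Her contacts may come from clumps, so the constructs should wait for a repeat.

1. Change the reagent, which matters most. BS³ at 1-10 mM tends to preserve scattering for up to an hour. Make it up immediately before use in amine-free buffer near pH 7.4.

2. Calculate molar excess as reagent concentration in mM times protein mass in kDa, divided by mg/mL. Treating the mixture as 100 kDa tubulin dimers, 1 mM gives about elevenfold. Begin there for 30 minutes and quench with 20-50 mM Tris, pH 8.

3. Should formaldehyde be essential, use 0.1% for 10-20 minutes at most, followed by 500 mM Tris, pH 8. Expect severalfold fewer identified links, and switch reagent before raising the dose.

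4. Run a time course beside untreated material. Select the lightest treatment giving adequate linkage on a denaturing gel, keeping formaldehyde samples unheated.

5. Pellet an untreated aliquot and cross-link its supernatant identically. Subtract its SAXS signal at matching times to remove the contribution of unassembled protein.

6. Compare treated and untreated curves, since the starting material may already contain oligomers. Discard conditions that wash out the microtubule oscillations or increase intensity below about 0.5 nm⁻¹. An upturn proportional to q⁻⁴ signals large, compact aggregates.

7. Set aside links also identified in the supernatant, then check the remainder against a Cα limit of about 30 Å.

Evidence for filaments is limited to one system, making her own overlay essential. A matching curve confirms only overall shape, so she should still test each truncation for binding.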